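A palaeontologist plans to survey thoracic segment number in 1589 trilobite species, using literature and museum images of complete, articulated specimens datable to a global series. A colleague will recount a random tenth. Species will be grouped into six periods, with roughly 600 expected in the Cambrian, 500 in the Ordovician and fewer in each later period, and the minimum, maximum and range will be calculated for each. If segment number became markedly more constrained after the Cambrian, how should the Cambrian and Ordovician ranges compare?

Because a range depends on just two species, it is worth asking how much the larger Cambrian sample gains by chance. For a roughly normal distribution, the expected range is about 6.2 standard deviations with 600 species and 6.1 with 500, a difference of around 2%. Segment counts have a long upper tail, but even with an exponential tail, 20% more species raises the expected maximum by only about 0.18 of the tail's scale. If that scale is roughly five segments, you gain about one segment. That cannot mimic a marked contraction, although sampling would matter more in a later period with only a few dozen species.

A related risk is that one exceptional species sets the Cambrian maximum. A few Cambrian forms had many dozens of segments, so individual records can shift the range considerably. Still, a random subsample of 500 from 600 retains the top species five times in six, and loses both of the top two only about 3% of the time. Equalising the samples would therefore usually preserve the contrast. The random recount will probably miss those particular specimens, so I would check them directly and look at the 95th percentile to see whether the narrowing extends beyond a few oddities.

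The lower limit has little room to move. Agnostids, if included, have two segments and occur in both periods, so the minimum may well stay the same. Juveniles with incomplete thoraxes could lower a minimum, but by only a few segments, compared with potential differences of tens at the upper end.

If segment number became markedly more constrained, you should see a clearly narrower Ordovician range than Cambrian range, mainly through a lower maximum. The difference between 600 and 500 species is too small to produce or conceal a change of that size.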